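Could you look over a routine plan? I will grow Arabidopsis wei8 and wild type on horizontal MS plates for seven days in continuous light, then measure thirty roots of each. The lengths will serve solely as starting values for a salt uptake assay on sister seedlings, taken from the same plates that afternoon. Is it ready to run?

This resembles a familiar trap, in which a simplified setting conceals what an organism would do elsewhere. Mouse pups, for example, may fail to approach their mother on perfectly clean bedding, probably because unfamiliarity makes them freeze.

For that to mislead you, however, you must carry the result beyond the conditions tested. Someone who declared wei8 roots sound from your plates would be doing so, since vertical growth through three dark days and four light ones brings out impaired gravitropism and meristem degeneration, for unknown reasons.

You make no such leap. Your numbers describe seedlings of the same age on the very same plates, and the vertical regime would give you the wrong starting values. Go ahead with flat plates and seven days of light, and expect roughly similar lengths.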